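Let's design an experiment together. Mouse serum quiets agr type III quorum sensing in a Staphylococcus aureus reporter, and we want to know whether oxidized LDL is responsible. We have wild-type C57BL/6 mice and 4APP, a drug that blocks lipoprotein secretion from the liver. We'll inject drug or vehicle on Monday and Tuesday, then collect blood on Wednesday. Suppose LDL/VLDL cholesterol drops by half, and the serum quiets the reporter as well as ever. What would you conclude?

Many of you will want to cross oxidized LDL off the list. But ask yourselves whether we removed any. The amount in a milliliter of blood is the product of two things: how much LDL there is, and how oxidized each unit is. Cholesterol speaks only to the first.

In these mice, both change. The drug halves LDL/VLDL cholesterol, and the LDL you isolate afterward carries nearly double the lipid oxidation per unit of protein. What's a half times two? So the total appears to stay about where it began. That's an inference from two measurements, but it is enough to spoil our argument. If the suspected inhibitor may still be there, continued inhibition can't rule it out.

Here is what you do. First, collect plasma from both groups and protect it with antioxidant. Second, set up an assay that captures apolipoprotein B, the protein of LDL, and detects oxidized phospholipids with an antibody called E06. Third, find the linear range, dilute every sample by the same factor to reach it, and load equal volumes. Take care here. If you saturate the capture antibody, every well holds about the same number of particles, and you learn only how oxidized each one is.

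Fourth, and above all, keep the answer per volume of plasma. You'll be tempted to divide by apolipoprotein B, but that takes you straight back to oxidation per particle. The per-volume signal is the first thing to try as your criterion for depletion.

Finally, calculate drug over vehicle for that signal, and again for cholesterol. If the signal has dropped clearly less, cholesterol was overstating what you took away.

So on Wednesday, write down that the drug acted, keep oxidized LDL among your candidates, and take the plasma to the bench.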